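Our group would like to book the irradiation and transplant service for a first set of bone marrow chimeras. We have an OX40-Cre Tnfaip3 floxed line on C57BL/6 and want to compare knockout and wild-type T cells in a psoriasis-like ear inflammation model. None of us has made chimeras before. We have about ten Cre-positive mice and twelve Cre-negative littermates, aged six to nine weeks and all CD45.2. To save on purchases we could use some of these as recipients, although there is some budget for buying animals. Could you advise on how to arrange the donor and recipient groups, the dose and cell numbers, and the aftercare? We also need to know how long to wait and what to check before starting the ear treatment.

Use your mice as donors and buy CD45.1 B6 recipients. Avoid Cre-positive recipients, because OX40-Cre also recombines extensively in epidermis and hair follicles, which survive irradiation, and keratinocyte A20 loss itself worsens psoriasis-like inflammation. Cre-negative recipients would work, but you couldn't distinguish surviving host T cells.

1. Use three sex-matched donors per genotype and 8 to 10 recipients per group, aged 8 to 12 weeks, mixing groups within cages. Cre-positive mice with wild-type Tnfaip3 are the best control donors, if available, since the knock-in disrupts one OX40 copy. For cell-intrinsic effects, add 50:50 chimeras with CD45.1/2 competitor marrow.
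2. Give two doses of about 5 to 5.5 Gy, three to four hours apart, adjusted to the irradiator's validated B6 dose. Shield the ears consistently if feasible.
3. Inject 5 million T-depleted marrow cells intravenously within 24 hours.
4. Provide sterile housing, wet mash and antibiotic water for two to three weeks, as agreed with your vet. Weigh daily for a fortnight, with approved endpoints, typically 20% loss.
5. Bleed at eight weeks, looking for over 90% donor B and myeloid cells. Check T cells and Tregs separately, since they lag, and confirm deletion in sorted activated or memory CD4 cells. If surviving host T cells could mask the effect, use Rag-deficient recipients next time.
6. Start at 10 to 12 weeks, after recording baseline ear thickness and checking for spontaneous inflammation.

If you're using imiquimod, check skin chimerism in spare mice, because the dermal gamma delta T cells driving it reconstitute poorly from adult marrow.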